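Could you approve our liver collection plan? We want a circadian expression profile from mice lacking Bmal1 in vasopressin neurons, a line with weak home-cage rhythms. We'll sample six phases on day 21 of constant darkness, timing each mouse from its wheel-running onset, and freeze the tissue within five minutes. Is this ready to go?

Not yet. Your schedule needs a faint rhythm, known from one measurement, to be readable weeks later in another. Such rhythms don't always last equally long in every output. If running has lost its pattern by collection day, you will assign phases from chance bouts, flattening the averaged profile and perhaps wrongly concluding that the liver has stopped cycling.

Despite their home-cage rhythm, most of these mice can become arrhythmic on wheels after 10–20 days in darkness, for unknown reasons. Findings differ between labs, so check your colony first.

Run a four-week pilot in darkness, recording temperature or motion in groups with and without wheels. Compare equal early and late windows by chi-square periodogram, including the final week, and inspect each actogram around day 21. Time the collection from a marker that still gives a dependable phase then. If none does, collect earlier, on a day that the pilot supports.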